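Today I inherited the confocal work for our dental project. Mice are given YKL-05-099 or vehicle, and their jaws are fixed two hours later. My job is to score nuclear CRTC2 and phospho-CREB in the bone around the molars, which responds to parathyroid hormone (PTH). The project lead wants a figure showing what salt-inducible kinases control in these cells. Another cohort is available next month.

On the pathway diagram, inhibiting these kinases frees CRTC2 and barely changes phospho-CREB. But these mice have parathyroids, and YKL-05-099 can push PTH up enough to resemble a dose of hormone. A bright nucleus won't tell me which route lit it.

Blood therefore comes first. I need PTH and other relevant regulating hormones from half an hour through a day, covering hours one to three and our harvest. Evidence for the surge is mixed, so I have to look in our own mice. Normal calcium wouldn't exclude it.

My other priority is a different scaffold, probably SK-124, provided it moves CRTC2 into nuclei and leaves PTH steady. I'll include matched vehicles and injected PTH, timing each treatment separately. An hour is a reasonable starting point for jaw staining after PTH.

I'll express nuclear intensity relative to vehicle and watch for dim baselines. Whatever both inhibitors do is probably on-target. Whatever accompanies only elevated PTH is probably secondary, and should disappear under receptor blockade. Until I test that, potency and off-target differences remain possible.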